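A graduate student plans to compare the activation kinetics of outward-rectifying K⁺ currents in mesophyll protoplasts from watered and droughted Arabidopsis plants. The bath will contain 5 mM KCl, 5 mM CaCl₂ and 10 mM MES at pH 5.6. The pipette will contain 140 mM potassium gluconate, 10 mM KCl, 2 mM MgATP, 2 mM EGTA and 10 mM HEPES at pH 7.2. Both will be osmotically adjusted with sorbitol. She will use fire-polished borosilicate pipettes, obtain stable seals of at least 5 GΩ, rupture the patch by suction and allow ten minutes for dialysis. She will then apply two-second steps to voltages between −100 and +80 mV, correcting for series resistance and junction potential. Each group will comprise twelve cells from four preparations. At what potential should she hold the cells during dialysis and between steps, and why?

With about 150 mM potassium inside and 5 mM outside, the potassium equilibrium potential is near −86 mV, or a few millivolts less negative if we use activities. Plant outward rectifiers sense external potassium and generally open only positive to this value. That matters for kinetics because channels pass through several closed states before opening. A cell held at −50 mV might show little current yet have channels partway along that path, which would shorten the delay before the current rises. If drought shifted the voltage dependence, the two groups could then start from different states.

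Would a very negative potential be safer? Beyond roughly −100 to −120 mV, inward rectifiers and calcium channels opened by hyperpolarization become a concern. The 5 mM calcium that helps the seal also provides a steep inward gradient, and ten minutes of entry could burden the EGTA near the membrane. Near −80 mV, we expect little of this, and little net potassium movement.

The solutions could also move the voltages we are reasoning from. Gluconate replaces most of the internal chloride, but its low mobility creates a junction potential of roughly 15 to 20 mV. She already corrects for this, so the holding value should simply be understood as the corrected one. MES brings in potassium if titrated with KOH, but at pH 5.6 this is only about 2 mM. That would move both equilibrium and activation up to 10 mV positive, leaving the channels closed at −80 mV. The acidic bath can itself slow activation, but both groups experience the same pH.

Seal leak gives no reason to choose differently, since a 5 GΩ seal passes only about 16 pA at this voltage and does not activate with time. Ten minutes of dialysis may wash out soluble drought signals, so her comparison will chiefly concern changes that persist, but no holding potential would alter that.

We can therefore be quite confident in the conventional choice. She should hold both groups at −80 mV, after junction correction, during dialysis and between steps. As the one precaution, she should choose an interval long enough that a repeated step gives the same time course, showing that the channels have returned to the same resting condition.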